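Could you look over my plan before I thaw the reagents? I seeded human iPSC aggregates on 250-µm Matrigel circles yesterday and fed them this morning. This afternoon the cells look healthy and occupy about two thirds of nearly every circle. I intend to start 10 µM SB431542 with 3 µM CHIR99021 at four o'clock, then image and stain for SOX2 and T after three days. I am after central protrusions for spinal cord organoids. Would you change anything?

Go ahead at four o'clock as planned. Timing becomes a problem when cells have filled their islands before induction, because those colonies mostly form domes, even though they usually still show a SOX2 center and T edge. Yours cover about two thirds of each circle, so they are past halfway with matrix to spare, and there is no reason to reseed or reschedule. Keep your doses and replace the medium daily. On day three, record the markers and use confocal side views to look for a protrusion standing on a flat base.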